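Seeing dendritic calcium rise under an N-type channel blocker, you might decide that those channels admit no calcium. They do, but they also activate potassium channels that shorten the voltage spike. Block them, and a longer spike lets more calcium in elsewhere. Subtraction fails whenever a drug changes the routes that were supposed to stay constant.

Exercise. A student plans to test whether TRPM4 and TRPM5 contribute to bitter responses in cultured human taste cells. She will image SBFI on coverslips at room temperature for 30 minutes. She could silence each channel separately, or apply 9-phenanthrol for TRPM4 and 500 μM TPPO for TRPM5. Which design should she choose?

Solution. Her second design subtracts from an ion signal with several sources. TRPM5 matches the N-type channel, and other sodium pathways match the remaining calcium channels. Extra entry through them would shrink or reverse her estimate. However, the neuroscientist knows which partner channel to disable first, while she has no identified partner, and so needs an independent test.

She should choose silencing. In HGT-1 gastric cells, 500 μM TPPO raises the signal about as much as 3 mM caffeine, and both together give about double, although TRPM5 knockdown removes most of caffeine's effect. Nicotine also shifts the baseline there. These effects are only suspected in taste cells, but 9-phenanthrol overlaps SBFI's spectrum in any cell.

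She should verify each knockdown by qPCR and measure agonist against vehicle, including mock and non-targeting groups. Before using TPPO as supporting evidence, she should titrate it alone, seeking a dose that leaves resting signal unchanged.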